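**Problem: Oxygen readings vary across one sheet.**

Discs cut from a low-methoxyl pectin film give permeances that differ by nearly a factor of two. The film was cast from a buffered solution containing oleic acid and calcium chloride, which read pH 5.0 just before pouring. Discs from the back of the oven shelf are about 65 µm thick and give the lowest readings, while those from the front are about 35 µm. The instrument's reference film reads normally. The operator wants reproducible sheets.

Level the shelf and recast the same formulation at a uniform depth. Permeance varies roughly inversely with thickness, so a solution that runs toward the back before drying will produce this pattern.

Confirm the diagnosis by multiplying each disc's permeance by its mean thickness. If the products agree within normal measurement scatter, thickness explains the spread. Inspect any disc that remains high for pinholes or a poor seal. Then check the casting plate with a spirit level in both directions, spread with a fixed blade gap, and measure each new disc at five points.

The calcium salt deserves suspicion in unbuffered mixtures, where chloride can lower the pH to pectin's pKa of about 3.5. Equimolar propionate or acetate can then improve the barrier, probably by leaving more carboxylates available for crosslinking. Reports of that benefit are mixed, so it needs checking against a chloride control wherever it is tried. This solution, however, was at pH 5.0 with the calcium already present. Its pectin was about 97% ionized, so keep the calcium chloride.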